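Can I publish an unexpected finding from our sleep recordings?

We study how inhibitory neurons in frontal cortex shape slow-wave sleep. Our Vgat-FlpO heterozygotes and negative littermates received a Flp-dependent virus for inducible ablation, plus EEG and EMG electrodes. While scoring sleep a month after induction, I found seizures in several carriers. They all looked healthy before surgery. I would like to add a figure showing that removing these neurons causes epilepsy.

Best answer: What stands out is that every ablated mouse also carries an insertion in the vesicular GABA transporter gene, while none of your controls does. Injected, implanted Vgat-FlpO heterozygotes can seize without ablation, at rates resembling those a month after it. Looking healthy during handling does not exclude this susceptibility. The evidence is sparse and may be colony-specific, so test your own animals.

Randomize carriers to ablation or control with identical surgery, including ablation virus with vehicle and reporter virus with inducer. Let them recover for two weeks, then collect at least a week of round-the-clock video-EEG, or longer if seizures are rare. Continue through induction and at least four further weeks. For each week, subtract the controls' mean change from baseline seizure frequency from that of the ablated mice, and check that the controls hold steady. If seizures precede induction, the most you can claim is worsening.

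Your current figure can document the seizures, provided it says that you cannot distinguish ablation from the line's susceptibility.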